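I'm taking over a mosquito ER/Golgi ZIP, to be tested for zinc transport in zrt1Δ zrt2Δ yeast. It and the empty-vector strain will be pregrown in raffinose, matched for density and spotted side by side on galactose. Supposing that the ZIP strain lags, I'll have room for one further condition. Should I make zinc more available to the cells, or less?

Yeast does grow more slowly on galactose than on glucose, but the control shares the plate, so the sugar alone wouldn't explain a lag. What needs thought is that this protein has both its supply and its outlet inside the cell. Such a protein can create a shortage and a glut at the same moment, and knowing that the cell as a whole is poorly supplied doesn't tell me which one hurts.

My instinct says that the secretory pathway would run short, that the cytosol would be glad of the zinc, and that I should supplement. But an ER/Golgi ZIP can hold back even this mutant, and the likely reason is too much cytosolic zinc. That is known for only one transporter. If mine behaves similarly, supplementing will make a feeble strain feebler, and I won't be able to tell transport from expression burden plus metal stress. I'd have spent my one condition on an ambiguous answer.

So I'll make zinc less available, using TPEN because it gets into cells, where EDTA would act mainly on the medium. Both strains go on plain galactose and on galactose with 20 µM TPEN, and I'll drop the dose if the vector strain falters. The ZIP spots must actually improve, which I wouldn't expect if the trouble were just the cost of making protein. If they do, I'll write "consistent with zinc transport into the cytosol."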